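Wing damage inflates lifespan deficits with 4xhand-GAL4

In Drosophila heart research, it is common to treat 4xhand-GAL4 as heart-specific and attribute any lifespan deficit to the heart. That inference is unsafe. Knocking down Stim or Orai with this driver also leaves many adults with blistered or torn wings, and carrying those wings causes much of the early death in males. Knockdown with tinC-GAL4 spares the wings and costs far less lifespan, even though it impairs contractility more.

Remove the wings from both knockdown and non-targeting RNAi control flies on the day of eclosion. Keep up to ten males per vial at 25°C, scoring deaths and transferring survivors to fresh food every three days. Use 20–30 flies per group and three independent survival curves. Run the same assay with tinC-GAL4, and measure each deficit against controls with the same driver and wing treatment. Expect clipping to remove more than half of the deficit, leaving roughly 12 days. That remainder is real, and the heart dilation and myofibril disorganization seen with both drivers remain valid.

GAL4 drivers act wherever their enhancer is active. The wing hearts, which pump hemolymph through the wings and are needed for wing maturation, express hand but not tinman. Their failure is a likely explanation for the damage, and flies with damaged wings may die by getting stuck. Alternatively, knockdown in other cells, such as hemocytes or pericardial nephrocytes, may contribute to the damage or leave flies too frail to cope with it. Clipping removes wing-dependent deaths under either explanation. It does not prove that the remaining deficit is cardiac, which is why you need the second driver.

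For a different gene or driver, inspect newly eclosed flies and, if their wings are damaged, compare winged and wingless cohorts of both genotypes to see whether the deficit shrinks. If the wings are normal, clipping is probably unnecessary, but a cardiac claim still needs a second driver.

The confound is established in adult males kept in vials at 25°C, using Stim RNAi (Bloomington 27263) or Orai RNAi (Bloomington 53333). Female survival, other genes, other hand-derived drivers, adult-only knockdown and housing that prevents sticking are untested, so treat wing damage there as a possibility to check.

By default, run 4xhand-GAL4 lifespan assays of Stim or Orai knockdown with both knockdown and control flies clipped at eclosion, and cross-check with tinC-GAL4 before attributing the deficit to the heart.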